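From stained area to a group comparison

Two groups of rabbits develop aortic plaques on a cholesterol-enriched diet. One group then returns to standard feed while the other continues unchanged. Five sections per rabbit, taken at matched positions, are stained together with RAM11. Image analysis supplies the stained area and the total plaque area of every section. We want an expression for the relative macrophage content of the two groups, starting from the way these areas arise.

First establish which cells produce the signal, because this decides whether a ratio of stained areas is a ratio of macrophage content. Here the antibody is RAM11, a broad marker of rabbit macrophages.

1. Let M be the fraction of a plaque occupied by macrophages, and let p be the share of them that the antibody recognizes. Let k represent technical influences, such as color development and threshold. The stained fraction is then S ≈ k × p × M.

2. Write this for the withdrawal group, w, and the continued-diet group, c, and divide. With one staining run and the same image settings, k cancels, giving S(w)/S(c) ≈ [p(w)/p(c)] × [M(w)/M(c)].

3. Rearrange to obtain M(w)/M(c) ≈ [S(w)/S(c)] × [p(c)/p(w)].

4. Decide whether p also cancels. With Mac-2 it could not be assumed to, because p would be the galectin-3-positive share, which falls in advancing plaques and rises when cholesterol is withdrawn. A rise in p could offset a fall in M, and one would need a broader marker for the total, with the positive share reported separately. RAM11 already is that broader marker. It labels macrophages with or without galectin-3, so this shift does not enter p, and we take p(c)/p(w) ≈ 1.

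5. The expression reduces to the familiar one, M(w)/M(c) ≈ S(w)/S(c).

6. To apply it, sum the stained areas of each rabbit's five sections and divide by their summed plaque area. Average these values within each group, divide the withdrawal mean by the continued-diet mean, and calculate a confidence interval with the rabbit as the experimental unit.

The straightforward comparison is therefore appropriate, with no further stain or correction factor. A ratio below one, with an interval that excludes one, supports the conclusion that macrophages occupy less of the plaque after the return to standard feed.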